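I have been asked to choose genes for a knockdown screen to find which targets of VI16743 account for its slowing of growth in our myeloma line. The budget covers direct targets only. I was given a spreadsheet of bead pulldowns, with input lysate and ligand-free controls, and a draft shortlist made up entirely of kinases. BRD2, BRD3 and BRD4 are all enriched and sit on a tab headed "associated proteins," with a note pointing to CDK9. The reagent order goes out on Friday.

I will recommend adding BRD2, BRD3 and BRD4 to the order as putative direct binders. If the compound acts partly through them, a screen confined to kinases could never reveal it.

The CDK9 note does not persuade me, since such a broad ligand would capture that kinase anyway. Kinase inhibitors can also sit in bromodomain pockets, even without a recognizable acetyl-lysine mimic. Here is what I need to do.

1. I start with the ligand's history. VI16743 is one of several chemically distinct inhibitors that enrich all three proteins. For this compound that is enrichment evidence only.
2. I check the family. BRD2 and BRD3 are enriched here despite lacking BRD4's CDK9-recruiting motif, which favors bromodomain binding.
3. I keep the ligand-free beads as background. A kinase-inactive analogue might still bind bromodomains and erase real candidates.
4. I relabel each protein "putative direct binder, probably through its bromodomains; indirect capture not excluded."
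5. I request separate dose series of free VI16743, a BET inhibitor and a selective CDK9 inhibitor. The first shows only specificity. Displacement by the second, with retention when the third removes CDK9, supports direct binding. Anything tracking CDK9 in that third series goes back among the partners.
6. I estimate affinity, to judge whether binding is plausible at our treatment dose. A second pulldown on the vehicle control's flow-through corrects for depletion. Using each protein's free-ligand curve, apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).
7. I confirm the site with BRD4 Y97A for the first bromodomain and Y390A for the second. If the validation beads bind both domains, a competitor selective for one will look weak, so I will not reject it on that basis.

The bench work will run past Friday, so the three genes go on the order now. The screen can then test whether they matter for growth.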